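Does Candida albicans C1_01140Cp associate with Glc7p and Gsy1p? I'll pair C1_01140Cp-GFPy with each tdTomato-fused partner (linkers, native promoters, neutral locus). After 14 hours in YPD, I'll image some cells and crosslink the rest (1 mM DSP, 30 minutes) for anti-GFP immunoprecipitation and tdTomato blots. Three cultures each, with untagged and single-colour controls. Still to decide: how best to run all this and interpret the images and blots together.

If this gave a misleading answer despite clean controls, one suspect would be the tags, since single-colour strains carry the same fusions. They would have to abolish binding or redirect a protein to change your conclusion. With linkers, native promoters and the native alleles still present, a serious disturbance of growth or glycogen synthesis is unlikely, and these tags have little reason to bind each other. Comparing growth and iodine staining with the parent, and checking for full-length fusions, is proportionate. Complementation of a deletion matters mainly if you get a negative.

Another possibility is that the proteins simply share a glycogen particle. After 14 hours the cells will probably be storing glycogen, and Gsy1p binds it, so your bait could recover Gsy1p without touching it. That is plausible if the bait also binds glycogen, but it limits a claim of direct binding more than one of association. Treating part of an uncrosslinked lysate with amylase would show whether recovery depends on the polymer.

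I would go ahead with the design. Image live cells promptly from the same harvest, using sequential channels, with untagged cells setting autofluorescence and single-colour cells setting bleed-through. Wash the remainder into amine-free buffer such as PBS, because YPD would consume the DSP, then crosslink and quench with Tris. Lyse cold with protease inhibitors and no reducing agent, and cleave the crosslinks with DTT in the sample buffer. Blot inputs and eluates for both tags, using the tdTomato-only strains as background and ideally a free-GFP strain too. Shared puncta together with enrichment over those controls would support association in a common complex or particle. Co-precipitation with only partial overlap is also credible, particularly for Glc7p, which has many other partners. Overlap alone shows only a shared location, and even both results together would not prove direct contact.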